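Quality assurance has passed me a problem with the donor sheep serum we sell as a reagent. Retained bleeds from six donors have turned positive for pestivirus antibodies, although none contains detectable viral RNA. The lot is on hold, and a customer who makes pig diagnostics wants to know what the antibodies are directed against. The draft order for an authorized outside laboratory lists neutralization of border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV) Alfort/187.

Before anything else, I must add genotype 2 CSFV to this order, preferably as both Diepholz and Catalonia01. Alfort/187 covers only genotype 1. After infection with a CSFV-related ovine pestivirus, sheep serum can look weaker against genotype 1 than against BDV while being potent against genotype 2. I could end up describing strongly CSFV-reactive material as containing ordinary border disease antibodies.

I will also list BVDV-1, BVDV-2, two BDV strains including a local isolate, and the ovine virus if it can be sourced. Each donor's bleed gets titrated separately, against everything at once, to endpoint.

My spreadsheet will take the maximum within each species and divide the best by the next best. I need a ratio of at least four, with the donors agreeing. "Probable BDV" requires beating genotype 2 as well. Genotype 2 at four or more times BDV and BVDV means a suspected CSFV relative and referral to the veterinary authority to exclude CSFV.

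Support for this interpretation is slim, so I will seek lambing material from the donor flock for sequencing.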